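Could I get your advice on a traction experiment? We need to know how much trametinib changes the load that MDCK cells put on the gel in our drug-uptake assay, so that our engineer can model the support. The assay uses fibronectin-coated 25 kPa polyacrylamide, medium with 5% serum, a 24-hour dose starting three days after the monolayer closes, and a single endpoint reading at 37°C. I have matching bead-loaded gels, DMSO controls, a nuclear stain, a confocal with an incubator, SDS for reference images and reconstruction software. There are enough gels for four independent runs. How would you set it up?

The main risk is that the cells barely move this gel. A mature MDCK monolayer carries much of its tension through cell junctions, and may put only tens to a few hundred pascals on the substrate. Acting over about 10 μm on 25 kPa, that gives displacements of roughly 10 to 100 nm. The estimate is crude, but bead localization error, refocusing and slight swelling in SDS can produce shifts of the same size. The software will turn those into plausible tractions, so matching drug and DMSO maps could mean either that trametinib does little or that you measured noise twice. Four runs would not settle which.

A softer gel would give larger displacements, but cells adjust their pulling to stiffness, so your engineer would get a number for a different support. Sparse cells or younger monolayers have the same drawback. Trametinib may also alter cell density, but that is part of its real effect on load per area, and the nuclear stain will show it. A time course adds little when the assay has one endpoint.

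I would keep the assay's exact conditions, image beads and nuclei at 24 hours and 37°C, then add SDS on the stage and take references at the same positions. In the first run, include a cell-free coated gel carried through the same medium, imaging and SDS steps, and reconstruct it with identical settings before using the remaining gels. If the monolayers clearly exceed that blank, say threefold in displacement, complete the four runs and report root-mean-square traction and the drug difference, with run as the replicate. If either condition does not, give the engineer the traction corresponding to that threshold as an upper bound on its local load, with no percentage change. That bound may be all the model needs.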